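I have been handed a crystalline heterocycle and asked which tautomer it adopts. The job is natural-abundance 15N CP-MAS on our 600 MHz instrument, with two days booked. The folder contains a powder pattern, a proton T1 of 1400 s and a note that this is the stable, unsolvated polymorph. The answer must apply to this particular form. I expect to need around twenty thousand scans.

Those scans would take over a year as things stand. Although I detect nitrogen, proton recovery sets the pace, so paramagnetic doping should help. I needn't grow copper into the crystals: dry ball-milling with 1.6 mol% anhydrous CuCl2 for 30 minutes at 30 Hz can take such a T1 down to roughly 1 s without changing the form. I'll try one portion. The recipe is not widely established, and my heterocycle might bind copper, so I'll compare diffraction before and after. If it matches, I'll pulse at 1.3 times the remeasured T1.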